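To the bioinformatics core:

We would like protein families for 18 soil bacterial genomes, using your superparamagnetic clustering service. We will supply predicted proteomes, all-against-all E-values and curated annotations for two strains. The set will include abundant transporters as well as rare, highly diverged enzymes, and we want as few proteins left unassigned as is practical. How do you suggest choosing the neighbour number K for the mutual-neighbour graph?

Thank you for the details. Your families are very unevenly populated, yet any one choice of K applies to them all. Reaching outlying members that way also gives well-defined groups more connections, and they tend to become less accurate, probably because neighbouring groups start to run together.

A single large K could therefore bring in your rare enzymes at the expense of transporter assignments that a small K gets right. Looking only at the error total, you might decide that the enzymes weren't worth including.

In fact, proteins clustered at the lower K can contribute most of the increase, and those added can be largely correct. This split has had little testing, so we would measure it on your curated strains.

We propose to work upward in stages. We will drop pairs with E above 0.1, use d = −1/log10(E), and extract leaf clusters at K=2. Those assignments will be frozen, and each leaf's most central protein will go forward with the unassigned ones to K=6, then 20, 64 and all neighbours. For whole genomes, expect several percent more coverage than at K=6, but don't count on better accuracy. We will report coverage and error at each stage so that you can choose where to stop.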